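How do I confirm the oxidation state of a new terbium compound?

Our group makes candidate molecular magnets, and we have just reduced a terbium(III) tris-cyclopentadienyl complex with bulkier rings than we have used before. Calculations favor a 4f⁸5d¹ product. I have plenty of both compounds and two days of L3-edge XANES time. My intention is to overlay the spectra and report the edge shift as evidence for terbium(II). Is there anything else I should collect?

The standard way to assign valence is to compare peak positions, but that is weak evidence when the added electron is 5d. Expect a drop of just 0.2–1 eV, against 7–8 eV for a 4f electron. A good sample and an oxidized one will nearly overlap.

A better marker is a faint rising-edge shoulder that trivalent tris-cyclopentadienyl complexes lose on reduction to 4fⁿ5d¹. It is known for terbium, but only within one ligand family, so you must validate it for your rings.

1. Prepare a 1:1 mixture alongside the two pure solids. Scan all three repeatedly with the same settings and a simultaneous foil. Limit damage with vacuum, an unfocused beam and a temperature no higher than 100 K.
2. Take the second derivative, d²μ/dE², of every normalized spectrum. This turns shoulders into minima. Use one grid and one smoothing setting, the gentlest that gives a repeatable precursor shoulder.
3. Search the precursor for a separate minimum roughly 2–3 eV below the white-line maximum. The white line produces its own minimum, which you should ignore.
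4. Check that the mixture retains a shallower version. If either reference fails to show it, you cannot use this test on your data.
5. Examine the reduced compound at that energy and at similar noise. Absence supports predominantly Tb(II), whereas a diminished minimum points to some Tb(III). See whether it develops between early and late scans.
6. Locate each peak from dμ/dE = 0 and confirm that the product's lies slightly lower. Remeasure after air exposure, when it should shift to the trivalent position. Note whether the shoulder appears, though air can yield products unlike your precursor.

Publish the three second derivatives together, with the shift as supporting evidence. The result is qualitative, and you would need a range of known mixtures to learn how little Tb(III) you can detect.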